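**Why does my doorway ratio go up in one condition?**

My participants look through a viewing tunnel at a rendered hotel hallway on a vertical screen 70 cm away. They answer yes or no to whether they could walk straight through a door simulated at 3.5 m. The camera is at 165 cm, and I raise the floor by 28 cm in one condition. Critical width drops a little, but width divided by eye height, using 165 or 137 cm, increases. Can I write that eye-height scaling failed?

**Best answer:** You can't tell yet, because you don't know that anyone experienced 165 or 137 cm. Apparent eye level can miss the vanishing point substantially in either direction. It can also follow the floor up, absorbing something like a quarter to a half of the rise, which would push your ratio in just this direction.

Put the same people back at the tunnel exactly as before. With the door fixed at 90 cm, have them position a thin horizontal line at their perceived eye level ten times per hallway, five from above and five from below. Mix the hallways randomly and add blank-screen trials to spot response bias.

Take each person's mean on-screen distance above the door's base in that hallway and multiply by 350/70, or five. Divide their critical width by this subjective eye height.

Report that ratio along with your existing one, giving confidence intervals for the paired differences. It may not flatten completely, since the subjective account isn't firmly established and carpet texture could also signal size.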